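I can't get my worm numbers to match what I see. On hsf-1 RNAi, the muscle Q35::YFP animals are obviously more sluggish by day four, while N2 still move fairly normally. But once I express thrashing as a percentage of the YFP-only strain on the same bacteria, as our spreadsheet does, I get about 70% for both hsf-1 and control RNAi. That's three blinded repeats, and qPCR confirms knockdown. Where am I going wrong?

You may not be going wrong anywhere. Most likely, hsf-1 RNAi also slows the YFP-only strain, and your spreadsheet divides that out. For example, 70 versus 100 thrashes and 35 versus 50 both give 70%, although the second Q35 group is half as fast. Your eyes are comparing against N2, while the spreadsheet compares against YFP.

Plot the raw counts for each strain, RNAi and repeat, and see which pattern you have.

1. If both strains drop proportionally, the ratio is right, and there's no evidence of a polyQ-specific effect of the knockdown at day four. Even YFP alone may burden muscle once protein quality control is weakened, or N2 may have a defect you can't see on plates. Counting N2 thrashes will distinguish these.
2. If neither drops, the assay may be missing the sick animals. Check whether paralysed worms were skipped during picking or their zeros excluded. Crawling and swimming can also differ, so score paralysis on plates too.
3. If only Q35 drops, check the spreadsheet's cell references, since the ratio should have changed.

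Next time, run synchronised N2, YFP-only and Q35 on both bacteria on days two, three and four, since an earlier Q35 effect could be masked by later general decline. Pick about 20 per group at random, allow a minute in M9, and count for 30 seconds. Express both transgenic strains as a percentage of N2 on the same bacteria, so any harm they share stays visible. Keep YFP-only as your main denominator only if it matches N2 on both. Report raw rates alongside ratios, and test the strain-by-RNAi interaction with repeat as a block.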